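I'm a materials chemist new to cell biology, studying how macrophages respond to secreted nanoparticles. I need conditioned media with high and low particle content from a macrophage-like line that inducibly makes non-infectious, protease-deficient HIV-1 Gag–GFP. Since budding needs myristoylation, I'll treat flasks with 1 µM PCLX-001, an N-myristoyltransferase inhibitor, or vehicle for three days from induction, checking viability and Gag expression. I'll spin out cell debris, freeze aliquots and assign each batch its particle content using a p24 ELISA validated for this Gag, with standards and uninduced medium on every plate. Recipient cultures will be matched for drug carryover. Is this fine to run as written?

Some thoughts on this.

The quantity needed is particles per volume, and the ELISA reports Gag antigen per volume after detergent lysis. Those agree only if nearly all the Gag in the medium is in particles, under both treatments.

Poor recognition of uncleaved Gag would be a concern, but the assay is validated for this construct. Drug carryover is matched, and reduced expression or extensive death would show up in the planned checks. Incomplete inhibition would simply narrow the contrast, provided the measurement is faithful.

Is it faithful after the drug, though? Blocking myristoylation keeps Gag off membranes while its synthesis continues, leaving a large cytosolic pool. The inhibitor also affects many host proteins, and three days gives stressed macrophage-like cells time to leak or release their contents by routes other than budding. A small amount of lysis, compatible with good viability, could supply considerable antigen compared with the reduced particle output. That Gag would survive a debris spin and register as p24. Standards cannot distinguish its physical form, and uninduced medium has no Gag to leak, so neither control would notice.

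I expect the drug to reduce true budding, but I see a substantial risk that the ELISA will overstate particle content in the treated medium, even making the two batches look similar. I cannot predict the size of that error.

I would therefore change the assignment step before running this. Separate an aliquot of each thawed batch by size exclusion chromatography, measure p24 in the particle and soluble fractions, and assign content from the particle fraction. On the first pair of batches, confirm that this Gag is enveloped by showing that it resists protease unless detergent is added, since aggregates can elute alongside particles.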